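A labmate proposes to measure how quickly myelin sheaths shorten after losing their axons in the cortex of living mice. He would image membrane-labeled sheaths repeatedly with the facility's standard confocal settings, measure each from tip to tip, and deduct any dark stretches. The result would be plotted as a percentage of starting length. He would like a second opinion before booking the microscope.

A cortical sheath that looks broken after axon loss may still be continuous, with thin, faint membrane running between its bright parts. Confocal imaging can overlook that membrane, possibly because of a detection limit, so deducting every dark stretch risks overstating the shortening.

I would add one preliminary session. He should image several fragmented sheaths and intact neighbors at higher power or with more averaging, and compare the dark stretches with local background. Only a narrow strand that tracks the sheath in individual slices should count, since blur or a crossing process can mimic a link. If none shows up, he should try the same sheaths on a two-photon system if he can, changing instruments only for a worthwhile gain in length.

Settings that show links should be used from the first baseline image. His percentage remains 100 × current length / baseline length, with faint links included and empty breaks deducted. For stretches he cannot resolve, he should report the summed length as a minimum alongside the tip-to-tip span. He should book the preliminary session first.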